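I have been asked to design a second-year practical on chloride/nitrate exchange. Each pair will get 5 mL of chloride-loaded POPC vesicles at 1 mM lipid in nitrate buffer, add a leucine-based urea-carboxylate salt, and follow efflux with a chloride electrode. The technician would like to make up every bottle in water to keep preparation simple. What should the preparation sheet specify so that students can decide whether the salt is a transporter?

The bottle that matters most is the amphiphile stock. In this assay the salt gives modest efflux from 5 mM DMSO, but reportedly nothing significant from 5 mM in plain water. With water in every bottle, I could have a whole class calling a real transporter inactive.

I'll therefore start from 5 mM in DMSO. Each sample holds 5 µmol of lipid, so 10 mol% means 0.5 µmol of salt, or 100 µL. I shouldn't promise dramatic traces, since releasing half the chloride by 270 seconds takes over 15 mol%. For a dose series, students can add 100, 150 and 200 µL from the same bottle. The DMSO rises with each step, so every volume needs its own solvent-only run. They will read at 270 seconds, lyse with detergent to define complete release, and subtract the blank.

Labs don't all see the same solvent effects, so I need a rehearsal with our materials. I'll prepare 5 mM stocks in DMSO, water and 95:5 water/ethanol, and look at each for undissolved solid. Then I'll find a dose that reads clearly from DMSO and run all three stocks at that dose, in triplicate, on a single vesicle batch, subtracting the corresponding blanks. Water/ethanol works for the phenylalanine relatives in a pH-gradient assay, but that doesn't tell me how it will do here.

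If either aqueous stock does at least as well as DMSO, the technician can use it. Whichever we choose, the worksheet will ask for stock solvent and concentration, and will require any flat trace from an aqueous stock to be repeated from DMSO before anyone writes "inactive".

The draft sheet goes out today specifying 5 mM salt in DMSO, plus a bottle of neat DMSO per bench for blanks.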